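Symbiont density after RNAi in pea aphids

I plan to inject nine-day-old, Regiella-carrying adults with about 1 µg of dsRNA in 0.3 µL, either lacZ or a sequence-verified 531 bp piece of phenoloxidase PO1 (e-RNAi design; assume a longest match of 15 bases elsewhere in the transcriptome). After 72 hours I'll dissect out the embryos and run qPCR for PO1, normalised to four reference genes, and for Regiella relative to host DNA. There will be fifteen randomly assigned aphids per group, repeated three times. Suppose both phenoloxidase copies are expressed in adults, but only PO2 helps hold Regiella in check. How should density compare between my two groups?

The main way your PO1 dsRNA could raise Regiella density is by also silencing PO2, since related genes can share enough sequence for that. However, Dicer produces guides of about 21 bases, and efficient cleavage generally needs near-continuous pairing over roughly 19. Your longest match elsewhere, which includes PO2, is only 15 bases. Partial matches can cause weak repression, but this would have to remove enough PO2 activity to change bacterial abundance within 72 hours, which is unlikely.

A microgram of dsRNA and the injection wound could also disturb immunity or symbiont growth. Your lacZ group receives the same dose and injury, though, so those effects should be shared.

I would expect Regiella density to be about the same in both groups, with a ratio near one, even if PO1 is strongly knocked down. On your assumption, PO2 continues to restrain the symbiont in both. Provided your qPCR confirms knockdown, that result would mean that reducing PO1 transcript has no detectable effect on density over three days. It would not show that phenoloxidase as a whole is irrelevant, which would require targeting PO2 as well.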